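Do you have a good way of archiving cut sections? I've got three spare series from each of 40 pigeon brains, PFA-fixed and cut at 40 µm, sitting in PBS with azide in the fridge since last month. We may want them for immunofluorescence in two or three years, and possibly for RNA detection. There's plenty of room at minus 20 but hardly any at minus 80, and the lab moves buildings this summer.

Move them into antifreeze cryoprotectant at minus 20, where sections keep well for years for most immunofluorescence. A month in azide is fine for most antigens, but the RNA may already have suffered, so transfer them soon.

1. Make 30% ethylene glycol and 30% sucrose in phosphate buffer. Per liter, that's 300 ml ethylene glycol, 300 g sucrose and 500 ml of 0.1 M buffer, with an optional 10 g PVP-40, brought to volume with water. Use RNase-free solutions and clean tools throughout.

2. Put each series in a 2 to 5 ml screw-cap tube with an O-ring, nearly full. Plates dry out and spill.

3. Let the sections equilibrate overnight at 4 degrees, then move them to a freezer without automatic defrost. The solution should stay liquid.

4. Use freezer-proof labels, keep a box map online, and box by series so that you can split each bird between freezers.

5. When you need them, wash at least three times for ten minutes in PBS. If staining is weak, try citrate at pH 6 and 80 degrees for 20 to 30 minutes.

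Reserve one series for RNA, rinse it in RNase-free PBS before transfer, and leave it unopened. Cryoprotected sections often work for in situ hybridization, but try a few now with RNAscope or HCR and a moderately expressed pigeon control gene, so you know whether to count on them. They're a poor bet for extracting intact RNA.

If RNA becomes the priority, mount a few key sections per bird on charged slides, dry them, and store them sealed with desiccant at minus 80. That takes only a box or two, though sections this thick can lift during processing.

For the move, carry the tubes upright in a cooler with packs chilled to minus 20, once the destination freezer is cold. Skip dry ice, which can freeze the solution. A few hours at fridge temperature won't hurt them.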